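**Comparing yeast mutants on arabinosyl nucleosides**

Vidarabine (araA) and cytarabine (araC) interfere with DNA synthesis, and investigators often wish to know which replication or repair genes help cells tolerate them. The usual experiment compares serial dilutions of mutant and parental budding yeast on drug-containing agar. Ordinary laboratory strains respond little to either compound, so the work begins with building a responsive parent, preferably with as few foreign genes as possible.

The decisive choice is to supply two activating enzymes, human adenosine kinase (ADK) and human deoxycytidine kinase (DCK). Thymidine-labelling strains suggest a different design, a transporter with a single kinase. On appropriate medium, however, ara nucleosides enter adequately and are held up at their first phosphorylation. A transporter is then dispensable, whereas araA is served poorly by both DCK and the native adenosine kinase.

Begin by integrating both genes at LEU2. Flank ADK with the TEF1 promoter and CYC1 terminator, and DCK with the ADH1 promoter and terminator. Correct any ade2 and ura3 alleles separately, because the assay uses defined medium from which thiamine, adenine, uracil and leucine are omitted. The absence of thiamine may derepress native transporters, though this mechanism is unproven.

Next, calibrate each drug against three strains: the engineered parent, a kinase-free control and an engineered Pol δ proofreading mutant. Spot threefold dilutions and record growth over five days. A reasonable starting range is 10–20 μM. When the transporter hENT1 and thymidine kinase are also present, expect strong inhibition of Pol δ proofreading mutants at 10 μM, with Pol ε proofreading mutants only starting to respond near 20 μM. Strains with just ADK and DCK may need other doses, so adopt one that inhibits the Pol δ control and leaves the parent growing.

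Finally, spot the full panel and blot every member for both kinases, since differences in expression can imitate a replication defect. Include gemcitabine to check specificity, as it affects proofreading mutants and their parent about equally.

The pair is established as sufficient in W303. Whether each enzyme is indispensable would require single-gene strains, and the araA shortfall of a transporter-plus-DCK design has not been measured. Adequate uptake should not be assumed in rich medium or for other analogues. Add hENT1 when sensitivity remains low despite verified expression, or together with thymidine kinase when BrdU or EdU labelling is needed.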